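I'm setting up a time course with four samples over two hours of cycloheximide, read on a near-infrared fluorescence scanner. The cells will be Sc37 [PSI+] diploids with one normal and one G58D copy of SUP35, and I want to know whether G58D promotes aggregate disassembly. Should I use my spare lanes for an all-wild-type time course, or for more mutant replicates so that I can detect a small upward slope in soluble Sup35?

The wild-type series gets the lanes. With Sc37, soluble Sup35 falls in wild-type cells once translation stops, and G58D at 1:1 removes that fall. More replicates could just give me a very precise flat line, which I would misread as no effect. A better scanner doesn't change what the cells do.

I'll measure soluble protein as gel entry after 2% SDS at 53°C, and total after 100°C. The wild type will show whether my own strains have the decline. If its total drops as well, I'll look for degradation or sample loss.

At each time point I'll calculate R = soluble at that time / soluble at the start, then compare the two strains' curves. The gap between them is the effect I'm after.

I also need a mutant culture with guanidine alongside the cycloheximide to inhibit Hsp104, and 3 mM is a sensible first try. If the mutant curve lies above wild type and guanidine pulls it down, I'll call that indirect evidence of enhanced disassembly, with or without an upward slope.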